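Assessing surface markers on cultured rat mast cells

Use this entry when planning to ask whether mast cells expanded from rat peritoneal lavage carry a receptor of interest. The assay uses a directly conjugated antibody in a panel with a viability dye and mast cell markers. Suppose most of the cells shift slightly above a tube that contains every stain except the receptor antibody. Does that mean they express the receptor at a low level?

The shift alone does not establish expression. Mast cells in long-term, IL-3-containing mouse marrow cultures can bind antibodies nonspecifically and look dimly positive. Rat peritoneal cells and your conjugate may behave differently, so check them as follows.

1. Keep the fluorescence-minus-one (FMO) tube. It measures autofluorescence and spillover, although it says nothing about binding by the omitted antibody.
2. Add an identically treated tube with the complete panel, replacing the receptor antibody with a control matched for isotype, fluorochrome and concentration. This tests for background that the FMO misses.
3. Compare the controls within the mast cell gate. Retain the FMO boundary if they agree, and move it above the isotype's dim population if that stains higher.
4. Confirm that cells known to carry the receptor clear the boundary. Raising it can hide weak expression, and the isotype may differ from the antibody in stickiness.

Score cells beyond the chosen boundary as positive. If the isotype reproduces the shift, report that expression was not detected above background.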